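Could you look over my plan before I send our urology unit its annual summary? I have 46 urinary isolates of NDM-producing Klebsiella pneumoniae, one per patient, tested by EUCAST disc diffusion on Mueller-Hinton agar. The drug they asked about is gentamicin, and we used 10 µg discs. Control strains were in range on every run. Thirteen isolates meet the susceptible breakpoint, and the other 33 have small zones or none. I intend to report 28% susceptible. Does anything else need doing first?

Your plan is sound, and you can report that figure.

There is a case in which I would hold back small zones from NDM producers, and that is when the disc contains cefiderocol. Its uptake depends on iron availability, and agar composition, disc brand and borderline inhibitory concentrations can combine to make susceptible isolates look resistant, even below the area of technical uncertainty. Those results need confirmation by microdilution in iron-depleted broth.

You tested gentamicin, which does not rely on iron transporters to enter the cell. Standard disc testing is well established for it, and your controls passed. A high resistance rate is also plausible, because NDM producers often carry aminoglycoside-modifying enzymes or ribosomal methyltransferases.

Apply the current EUCAST breakpoint for infections originating in the urinary tract, and count the 33 as resistant without further testing. Report 13 of 46, or 28%, as susceptible, giving the method, the period and the one-isolate-per-patient rule. Show the counts beside the percentage, since a sample of this size gives only an approximate rate.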